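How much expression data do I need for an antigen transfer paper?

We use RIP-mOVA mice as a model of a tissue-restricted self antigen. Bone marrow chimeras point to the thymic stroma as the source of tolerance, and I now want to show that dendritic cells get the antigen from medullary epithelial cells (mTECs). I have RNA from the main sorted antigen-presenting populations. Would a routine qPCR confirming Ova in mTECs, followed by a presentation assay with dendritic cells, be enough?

Best answer: Measure sense Ova RNA in the dendritic cells themselves, because your claim depends on their lacking it. Chimeras identify the compartment that drives tolerance, but they do not map transcripts. The promoter is no guarantee either. By routine qPCR, RIP-OVAhi is positive only in mature mTECs, whereas RIP-mOVA is positive across several antigen-presenting populations, dendritic cells among them.

Antisense RNA may account for this. Random primers copy both orientations, as does oligo-dT if both are polyadenylated, and the PCR products are identical. I would work in this order.

1. Set aside RNA before making any cDNA. Then run ordinary qPCR on all populations, including plasmacytoid dendritic cells, against matching nontransgenic cells.
2. Express Ova and an epithelial marker relative to mature mTECs as 2^(−ΔΔCt). Stray epithelium is an unlikely explanation when Ova greatly exceeds the marker. High purity, DNase treatment and blank no-RT wells say nothing about orientation.
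3. Split the saved RNA three ways. Reverse transcribe with the reverse primer for sense, with the forward primer for antisense, and with enzyme but no primer for self-priming. Use tagged primers if self-priming is substantial.
4. Read copies from standard curves and subtract background. For each population, give sense copies, S, and the fraction S/(S+A), where A is antisense copies.
5. Check tissue sections by in situ hybridization for sense Ova together with epithelial and dendritic markers.
6. Test sorted dendritic cells on specific T cells without adding peptide. Stimulation supports transfer only for populations lacking sense transcript.

This protocol is a reasoned precaution, so check its specificity with known sense and antisense templates. The evidence for antisense as the cause is indirect, and your dendritic cells may truly express Ova. If so, or if the strand stays unresolved, consider RIP-OVAhi after confirming its pattern. Bear in mind that you would be exchanging a membrane-bound antigen for a secreted one.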